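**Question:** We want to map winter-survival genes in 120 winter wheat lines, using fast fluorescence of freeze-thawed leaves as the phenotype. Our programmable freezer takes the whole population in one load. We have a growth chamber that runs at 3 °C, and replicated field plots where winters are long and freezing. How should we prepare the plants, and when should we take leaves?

**Best answer:** Most people would worry about freezer batches, but your single load removes that problem. What remains unspecified is the period before the test. Organisms acquire lasting states from their surroundings, and identical testing doesn't reset them. Mice housed alone before watching others learn a fear, for instance, later freeze less than group-housed observers, for reasons unknown.

Your equivalent of housing is the hardening regime. With chamber plants or early field samples, you risk mapping a leaf trait that has little to do with survival, and missing the genes you want.

In wheat, leaves predict survival better after prolonged natural frost than when freshly hardened, possibly because their photosynthetic membranes must experience freezing first. The evidence on chambers is thin, but discouraging. Use the plots, and take about ten undamaged leaves per line around February, before spring growth. Before mapping, correlate line means for reaction-center density, trapping and electron transport per cross-section with dissipation. You need no survival scores for this. Every correlation should be negative, and if any is positive, collect again later.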